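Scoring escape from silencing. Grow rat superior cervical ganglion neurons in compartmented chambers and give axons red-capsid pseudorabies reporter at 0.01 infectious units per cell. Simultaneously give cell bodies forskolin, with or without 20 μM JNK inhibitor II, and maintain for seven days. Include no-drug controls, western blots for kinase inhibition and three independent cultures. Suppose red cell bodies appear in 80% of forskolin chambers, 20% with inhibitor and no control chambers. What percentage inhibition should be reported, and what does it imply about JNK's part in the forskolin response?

Consider what one of your neurons experiences. Within minutes, forskolin raises cAMP in its cell body while the inhibitor enters. Over the following hours, an occasional capsid arrives from the axon, so both drugs are already acting when its genome reaches the nucleus. The cell turns visibly red only if that genome escapes silencing and proceeds to abundant capsid production.

A week of inhibitor could leave the neuron too sick to do that. However, you score a chamber as positive if any cell bodies turn red, and seven days allows even a slowed infection to show itself. Losing three quarters of the positive chambers would require substantial cell loss or a strong replication block. JNK inhibition generally protects sympathetic neurons from apoptosis, as does cAMP, so damage on that scale is unlikely. Intact cell bodies and axons, plus normal red signal after directly infecting inhibitor-treated sister cultures, would confirm that the cells remain permissive.

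The neuron's other kinases also encounter the drug. JNK inhibitor II is SP600125, and although 20 μM is a usual cellular dose, it is not fully selective. Reduced phospho-c-Jun would show that JNK was inhibited without showing that nothing else was. That limits how strongly you word the conclusion, but JNK remains the likeliest target, given its established role in neuronal stress signalling and alphaherpesvirus reactivation.

Report 75% inhibition of the frequency of forskolin-induced escape, calculated as (80 − 20)/(80 − 0), alongside the chamber counts and the absolute drop of 60 percentage points. This describes chambers showing escape by day seven, rather than the proportion of neurons or genomes. It supports the reading that forskolin-induced escape depends largely on JNK activity. The remaining 20% does not establish a JNK-independent route, since incomplete inhibition could equally explain it.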